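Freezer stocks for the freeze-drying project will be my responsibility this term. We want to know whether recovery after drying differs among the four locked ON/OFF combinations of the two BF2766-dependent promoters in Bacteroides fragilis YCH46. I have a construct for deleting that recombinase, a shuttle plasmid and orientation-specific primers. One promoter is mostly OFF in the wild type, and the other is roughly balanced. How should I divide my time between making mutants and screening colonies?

Most people would make the knockout once and keep picking colonies. But losing BF2766 stops both promoters from flipping, and in YCH46 the resulting mutants can all share one combination. I could spend weeks retyping it.

I'll make several independent deletion lineages instead and type a few mutants from each. If that supplies all four, I'm finished. If different lineages give different states, more lineages are worth screening for the common ones.

Should they all match, or a rare state be missing, I'll give one mutant BF2766 on a replicating, nonintegrating plasmid. Once PCR shows both orientations of both promoters under selection, I'll passage several cultures without antibiotic and type about 30 sensitive clones. Restoring and then losing the gene yields all four combinations in this strain.

Growing the parent in bile is tempting, since bile weakens its OFF bias, but I can't assume that would diversify the mutants. I'll start the separate lineages, and bank only restreaked clones that lack the gene and plasmid and hold their orientations through passage.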